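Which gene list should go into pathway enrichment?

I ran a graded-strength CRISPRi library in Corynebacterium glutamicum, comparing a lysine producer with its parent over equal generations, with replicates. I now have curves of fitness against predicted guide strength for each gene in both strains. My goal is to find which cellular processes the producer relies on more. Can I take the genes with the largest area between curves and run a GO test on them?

Expand that list first, or the enrichment may be biased against your most sensitive pathways. When slight repression already depletes a gene severely, both strains reach the floor early. Further sensitization shows only with the weakest guides and yields very little area. Such genes often share functions, so an entire process could drop out.

1. Check that your fits allow depletion at zero strength and that flat, depleted genes were retained.
2. For each gene, calculate producer minus parent fitness both as a mean across strengths and at strength zero.
3. Use a paired bootstrap including replicates to test both differences, correcting across the two sets together.
4. Merge the hits, with no area requirement for those found at zero. Verify that those rest on several weak guides with measurable counts.
5. Run enrichment on the negative hits, using all genes you could assess as background. List genes saturated at every strength in both strains separately as unresolved.

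How many genes this generally adds is not well established. Run the GO test on both the area list and the union to see whether your conclusions change.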